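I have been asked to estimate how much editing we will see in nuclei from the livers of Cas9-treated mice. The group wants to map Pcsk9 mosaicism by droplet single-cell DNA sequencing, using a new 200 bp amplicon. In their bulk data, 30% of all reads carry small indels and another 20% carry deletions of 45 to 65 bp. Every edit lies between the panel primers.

Adding those gives 50%, but intact primer sites do not guarantee detection. Short droplet amplicons can substantially undercount deletions beyond about 40 bp, possibly because the shortened products yield too few reads. I will budget on small indels alone. The edited fraction times one minus the long-deletion share of edits is 0.50 × (1 − 0.40), so I expect about 30% reported editing. Support for this discount is limited, so I will compare deletion lengths from both assays on one nuclear preparation and lift it if the long ones appear.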